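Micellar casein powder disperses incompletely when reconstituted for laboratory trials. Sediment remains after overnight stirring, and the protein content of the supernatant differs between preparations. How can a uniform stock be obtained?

Disperse the powder warm and then homogenise it. The likeliest problem is the slowly dissolving skin of fused micelles on the particles, which cool stirring barely breaks down.

- Sprinkle the powder into stirred water at 50 °C to give about 5% protein, and stir for an hour without foaming.
- Homogenise at about 20 MPa for two passes. Alternatively, use a rotor-stator at about 10,000 rpm for three to five minutes, or pulsed probe sonication for small volumes, staying below 60 °C.
- Hydrate overnight at 4 °C. Add 0.02% sodium azide for storage up to a week, but only if the stock won't be tasted, cultured or acidified.
- Rewarm to 40 °C for 30 minutes, since cold releases β-casein from the micelles.
- Centrifuge at about 700 g for ten minutes at room temperature. Much harder spins begin to remove micelles too.
- Measure supernatant protein by Kjeldahl or Dumas (nitrogen × 6.38) and dilute to a fixed concentration, such as 3%. Aim for at least 90% recovery, so that the stock represents the powder.

If substantial sediment remains, suspect aged powder, because solubility falls during warm or humid storage. The quickest check is to prepare a fresh lot alongside yours. If only that disperses, replace the old one and store the new powder airtight in the cold, letting it warm before opening.

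If both disperse poorly, look at the liquid. Hard water, added calcium and low pH all hinder dispersion, so start in deionised water at pH 6.8 to 7.0 and add any calcium afterwards. Trisodium citrate at 5 to 10 mM helps stubborn powders, but it partly dissociates the micelles, so use it only when their structure doesn't matter. For renneting or other work needing native micelles, the better fallback is liquid concentrate from microfiltered skim milk.

Where possible, make one stock for the whole trial, which removes preparation differences from your comparisons.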